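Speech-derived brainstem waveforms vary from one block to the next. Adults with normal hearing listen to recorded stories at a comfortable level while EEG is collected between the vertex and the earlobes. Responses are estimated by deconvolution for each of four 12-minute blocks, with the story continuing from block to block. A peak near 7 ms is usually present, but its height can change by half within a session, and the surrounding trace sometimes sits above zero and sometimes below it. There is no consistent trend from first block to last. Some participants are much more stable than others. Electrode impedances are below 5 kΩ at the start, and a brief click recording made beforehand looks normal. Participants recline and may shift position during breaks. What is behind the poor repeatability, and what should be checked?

The likeliest cause is residual low-frequency noise moving the baseline. A trace that sits above zero in one block and below it in the next will change the zero-to-peak height even if wave V is constant. Speech regressors with little power at some frequencies can also amplify noise during deconvolution. Apply a first-order causal high-pass at about 30 Hz to every block, and measure from wave V to the following trough, or to the mean of a short preceding baseline. If the heights converge, you have your answer. A 150 Hz cutoff flattens the trace further, at some cost in amplitude.

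Next comes muscle and movement noise, which would explain why some people are steadier and why changing position matters. Twelve minutes is fairly little data for this response, so a few bad stretches count. Cut the recording into segments of 10 to 60 seconds, zero large artifacts in the EEG and the matching regressor samples, and weight segments by inverse variance. Support the neck and let the jaw relax.

Third, an insert or electrode may shift during breaks, which the initial checks would miss. A loosened insert tends to give a later as well as smaller peak, whereas poor electrode contact adds drift and mains hum. Recheck fit and impedances at each break, and repeat the clicks at the end.

Story content matters mainly if level, pauses or narrator differ between blocks. Match speech levels, and if variation follows the same passages across listeners, replay one passage to confirm it. Long pauses evoke cortical responses that vary with attention, and deconvolution can smear these into a slow shift starting well before zero lag. If such a shift survives filtering, try zeroing the EEG during pauses of about half a second or more and see whether the blocks agree better.

The quickest overall test uses your existing data. Compare odd and even minutes within each block, and measure the noise at negative lags, say from −200 to −20 ms. If those halves disagree about as much as the blocks do, allowing for √2 more noise, you are looking at estimation error. In that case, pool all 48 minutes and consider an auditory nerve model regressor, which usually gives a cleaner response.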